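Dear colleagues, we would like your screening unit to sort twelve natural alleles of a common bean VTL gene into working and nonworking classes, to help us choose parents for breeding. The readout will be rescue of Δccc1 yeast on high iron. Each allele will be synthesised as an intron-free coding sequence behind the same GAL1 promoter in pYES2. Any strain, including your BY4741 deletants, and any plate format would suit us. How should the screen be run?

The usual concern with natural alleles is that differences in their promoters or splicing will confuse the comparison, but your uniform constructs remove both.

What concerns us more is that a lack of growth in another organism will be recorded as a property of the allele. Whenever function is sorted by a pass or fail test in living cells, the cells' own genetics help decide where the pass mark lies. A protein that passes in one lineage can fail in another, and replicates within a lineage will simply agree with each other.

Here the lineage is the yeast carrying the CCC1 deletion. Plant VTLs can rescue partially in DY150, which derives from W303, and not at all in BY4741. This rests on limited evidence and has no established explanation. If it holds for your gene, our collection would label useful alleles as dead, and you would drop good parents.

We should run the screen in DY150 Δccc1. We will first try your reference allele beside Arabidopsis VIT1, the empty-vector mutant and the empty-vector parent, spotting fivefold dilutions on galactose medium without uracil, with and without 5 mM FeSO4. If the controls separate poorly, we will adjust the iron before testing all twelve. No allele should be classed as nonworking from a BY4741 plate until it has been retested in DY150.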